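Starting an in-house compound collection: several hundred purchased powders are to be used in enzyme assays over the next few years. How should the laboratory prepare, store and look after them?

Make 10 mM stocks in anhydrous DMSO, and keep a rarely opened master set separate from the working copies. Water uptake and precipitation cause much of the trouble.

1. Register each compound with a unique ID, structure, supplier, lot, location and formula weight, including any salt.

2. Let vials reach room temperature before opening. Dissolve 1 to 5 mg, vortex, sonicate if needed and inspect. Buying preweighed amounts saves days. Try 2 mM for stubborn compounds, or water for very polar salts.

3. Store masters in barcoded polypropylene screw-cap tubes at −20 °C, or −80 °C if available, with a backup in another freezer. Keep remaining powders dark and desiccated at the recommended temperature.

4. Prepare several foil-sealed polypropylene working plates with 10 to 20 µl per well, leaving columns free for controls. Freeze these too, and retire each after about ten thaws. Reactive compounds are better in single-use aliquots.

5. Thaw plates sealed, then mix and spin before opening. Make serial dilutions in DMSO to avoid precipitation, and match the final solvent concentration across the assay, usually at 1% or less.

6. Check 5 to 10% of the collection annually by LC-MS, aiming for at least 90% purity, and confirm every important hit from fresh powder. Thiols and some thiones can oxidise in DMSO to disulfides that may inhibit when the parent does not. If one is a hit, check its stock for disulfide and retest it freshly dissolved without DMSO.

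Put one person in charge of the masters and the withdrawal log.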